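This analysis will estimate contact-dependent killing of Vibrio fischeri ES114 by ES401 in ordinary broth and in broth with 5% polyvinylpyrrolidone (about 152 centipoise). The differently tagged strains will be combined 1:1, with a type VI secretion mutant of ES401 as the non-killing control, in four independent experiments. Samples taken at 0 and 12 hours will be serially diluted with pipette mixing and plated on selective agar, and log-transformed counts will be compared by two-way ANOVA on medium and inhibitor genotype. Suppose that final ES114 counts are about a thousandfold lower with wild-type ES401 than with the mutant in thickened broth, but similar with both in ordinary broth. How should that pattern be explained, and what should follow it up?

Colony counts measure viable units, so clumps surviving dilution could make ES114 look scarcer in thickened broth. To explain this pattern, however, each colony would have to represent roughly a thousand times more ES114 cells with wild-type ES401 than with the mutant. Both mixtures share the polymer and handling, the secretion defect is not expected to alter aggregation on that scale, and serial dilution with pipetting removes the viscosity and breaks up loose clusters. Any remaining undercount should be modest and similar in both, leaving a three-log difference intact.

The relevant test is the interaction between medium and genotype, reported with the log difference and its confidence interval in each medium. Comparison with the starting counts will show how much of the deficit is net loss of ES114. Follow-up will address mechanism, using a promoter reporter and sheath imaging to assess activation, and microscopy of the tagged strains to assess contact.

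The pattern will be read as type VI-dependent killing of ES114 by ES401, enabled by thickened broth and undetectable in ordinary broth.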